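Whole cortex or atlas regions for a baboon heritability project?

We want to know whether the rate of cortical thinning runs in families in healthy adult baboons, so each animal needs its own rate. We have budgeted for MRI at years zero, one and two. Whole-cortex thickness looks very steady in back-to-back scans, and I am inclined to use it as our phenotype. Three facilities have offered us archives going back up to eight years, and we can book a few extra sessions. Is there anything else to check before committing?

Yes, check how much the animals truly differ in that measure's rate of change. A steady measure can still separate individuals badly. Averaging over the cortex smooths away regional differences in real thinning as well as noise. In healthy adult people these losses roughly balance, and mean thickness lands near or just above the median region. I would treat that only as a first guess for baboons.

Start by running everything through the same longitudinal pipeline, which avoids much of the error from processing visits independently.

Use your extra sessions for rescans days to weeks apart. Back-to-back scans share positioning and physiological state, so they flatter precision. For each region and the mean, set E to half the variance of the paired percentage differences.

From the archives, keep comparable adults with four or more scans covering more than four years. Take out curved age trends and the effects of sex and scanner, fit a percent-per-year slope to each animal, and set S to the variance of those slopes. It will run a little high from residual noise, or low if declining animals left early. Short series would mostly give you noise.

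Now calculate reliability as S/(S + E/T), where T is the sum of squared distances of your scan times from their mean. This assumes straight-line change and independent errors between visits. Because T is common to all measures, S/E alone sets the order.

Redo that order using each facility's S and every source of E you can obtain. Expect reshuffling, and pool before choosing. As a cross-check, animals with at least three scans should have squared slope standard errors averaging near their E/T.

Above all, try to stretch the schedule. Yours gives T = 2, and scanning every six months would only raise it to 2.5. The same three scans at years zero, three and six give 18.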